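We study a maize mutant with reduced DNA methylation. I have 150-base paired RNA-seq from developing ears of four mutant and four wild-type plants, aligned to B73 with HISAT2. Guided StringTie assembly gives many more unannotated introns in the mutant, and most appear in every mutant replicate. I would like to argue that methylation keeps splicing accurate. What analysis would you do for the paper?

First test whether the aligner created those introns. Reduced methylation can release transposon transcription, and HISAT2 may split a slightly mismatched, unspliced read between nearby repeat copies. More repeat RNA then looks like more splicing. Such junctions can be canonical and reproducible, so stricter support thresholds will not settle this.

Run EASTR on all eight samples, or implement its test:

1. For each junction, extract a 100-base window centered on each splice site.
2. Align the pair in minimap2 with k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. Keep junctions with no alignment.
3. Take the central 30 bases of each aligned segment, and make a hybrid joining the 15 exonic bases on either side of the junction. Map all three end-to-end to the genome with Bowtie2 and count hits.
4. Call a match two-anchored if it extends at least seven bases on both sides of both sites, with starts offset by under 14 bases. Flag it if both segments map repeatedly or the hybrid maps contiguously.
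5. Among the others, keep likely duplicated exons, with offsets of at least 43 bases and no hybrid hit. Flag the rest only if both segments have roughly ten or more hits.
6. Remove alignments supporting flagged junctions, screen the guide annotation too, and reassemble.

Avoid simply masking repeats, because some junctions within them are real. Check that removals are mostly unannotated and score poorly with an independent splice predictor suited to plants. Reference transcript losses should be well under one percent, and losses in tandem gene families deserve inspection.

Most importantly, report each genotype's flagged fraction and recount distinct junctions. Only the excess that remains can support your hypothesis. The screen's evidence rests mainly on agreement with annotation, so validate key survivors experimentally.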